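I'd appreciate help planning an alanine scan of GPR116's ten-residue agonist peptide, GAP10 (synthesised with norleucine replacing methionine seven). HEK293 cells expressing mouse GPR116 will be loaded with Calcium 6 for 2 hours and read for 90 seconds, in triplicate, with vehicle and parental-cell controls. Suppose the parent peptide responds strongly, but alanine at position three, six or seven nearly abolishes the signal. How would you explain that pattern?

The sequence is the best guide here. GAP10 copies the start of the tethered agonist exposed by receptor cleavage, TSFSILMSPD, so your three positions are phenylalanine, leucine and the norleucine standing in for methionine. They match the conserved hydrophobic motif of adhesion GPCR agonists. The stalk curls into a short partial helix, bringing those side chains together in the transmembrane pocket, and alanine removes much of each contact.

Could norleucine make position seven misleading? It closely matches methionine in size and hydrophobicity, and the strong parent response shows that it works. Provided the other analogues retain it, each differs from the parent by just one change.

Another possibility is that the inactive peptides never reach the intended concentration, since these sequences can dissolve poorly. However, replacing a large hydrophobic residue with alanine usually improves solubility, and it would be quite a coincidence for losses to strike exactly the three motif positions. Routine checks of mass, purity and dissolved concentration should cover this.

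The calcium readout also limits what you can say about degree. It is amplified and transient, so a near-maximal dose can conceal modest losses at other positions, while a large potency shift can look like complete inactivity. That affects the fine ranking but would not create three selective failures. Ninety seconds is adequate for a Gq-driven peak.

I would read the pattern as showing that Phe3, Leu6 and Nle7, and by inference native Met7, form the hydrophobic core needed to engage and activate GPR116, with the other side chains individually less important. Run concentration-response curves at matched DMSO, normalised to the parent on each plate, with parental cells remaining flat. The scan alone cannot separate lost binding from lost efficacy, so also test whether each inactive analogue inhibits a submaximal parent dose. Making the same substitutions in the receptor's C-terminal fragment would confirm their role in the tethered agonist.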